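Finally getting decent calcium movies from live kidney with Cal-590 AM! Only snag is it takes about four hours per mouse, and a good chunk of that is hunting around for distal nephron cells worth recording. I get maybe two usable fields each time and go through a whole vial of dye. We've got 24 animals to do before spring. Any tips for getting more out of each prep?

The biggest saving is to find your distal tubules before loading. Give a small intravenous bolus of 3 to 10 kDa FITC-dextran and watch at low magnification. Proximal lumens fill within seconds, and distal ones light up roughly half a minute to a minute or two later, often brighter because the filtrate has concentrated. They also lack the brush border and strong autofluorescence of proximal tubules. Save six to eight positions, favouring those near the surface.

Then load just those areas by micropipette, into the lumen or adjacent interstitium, if your setup allows. If you currently inject under the capsule, that may explain some of the hunting. That route loads proximal tubules with Rhod-2 AM but leaves collecting ducts almost dark, probably through poor access, and Cal-590 may behave similarly. Dissolve 50 µg of Cal-590 AM in about 10 µL of dry DMSO with Pluronic, freeze 2 µL aliquots desiccated, and dilute one just before use. That could stretch a vial over several mice, but confirm on one animal that the distal signal at least matches your current preps.

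Cap the search at about 20 minutes, and cycle between saved fields if your events are slow enough. Having a colleague prepare the next mouse while you image can make two a day realistic.

Two good fields per mouse may already be enough, since the animal is your replicate, so stop at three or four. Settle any changes before starting the 24 and interleave the groups. A distal GCaMP cross would remove both loading and hunting, but would only help by spring if the lines are already in house.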